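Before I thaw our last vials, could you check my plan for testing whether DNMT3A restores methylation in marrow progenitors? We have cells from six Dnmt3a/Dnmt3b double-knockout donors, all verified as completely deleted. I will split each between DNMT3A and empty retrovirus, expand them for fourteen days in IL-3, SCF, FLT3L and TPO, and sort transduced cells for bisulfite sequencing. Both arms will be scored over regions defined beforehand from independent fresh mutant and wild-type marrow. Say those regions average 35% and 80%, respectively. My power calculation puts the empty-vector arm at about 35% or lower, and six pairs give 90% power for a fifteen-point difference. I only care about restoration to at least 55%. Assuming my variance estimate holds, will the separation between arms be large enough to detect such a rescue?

Your smallest interesting rescue lies twenty points above the expected control, so the answer depends on whether a baseline from fresh marrow still holds after thawing, infection and two weeks of division. Cultured cells can gain methylation, and a control that crept up to 45% would halve your separation.

What would put those methyl groups on, though? In a Dnmt3a single knockout, DNMT3B could, but your cells lack both enzymes. Verified complete deletion also leaves little scope for undeleted cells to overgrow the culture. DNMT1 mainly copies existing patterns, and its weak de novo activity is unlikely to add many points across a whole set of regions in fourteen days. Imperfect maintenance and TET activity would tend to lower the control, which widens the gap to 55%.

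The cytokines could favour a subpopulation whose methylation differs from the marrow average. However, both arms start from the same donor's cells and receive the same medium, and selection would have to raise the control by more than five points just to bring you down to the difference you powered for. Nothing here suggests a shift that large. Choosing regions for low mutant values can also produce some rebound on remeasurement, but a 45-point contrast is unlikely to owe much to noise, and defining the regions independently favours neither arm. Sorting prevents untransduced cells from diluting the rescue. Poor DNMT3A expression could leave methylation short of 55%, but that concerns whether rescue happens, and you are asking whether you would see it if it did.

With the control at or below 35% and the rescued arm at or above 55%, the effect is at least a third larger than the one that gives you 90% power. If your variance holds, that means roughly 99% power for a conventional paired test. I cannot promise that DNMT3A will restore that much, but I am confident the design would detect it. Thaw the vials and run the experiment as you have planned it.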